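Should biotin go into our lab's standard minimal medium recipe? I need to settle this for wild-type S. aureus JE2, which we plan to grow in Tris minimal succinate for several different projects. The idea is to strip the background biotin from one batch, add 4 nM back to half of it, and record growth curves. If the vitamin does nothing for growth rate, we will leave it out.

Above all, I must run the comparison at 30°C. There, 4 nM biotin brings JE2's doubling time in this depleted medium down to about two thirds of the unsupplemented value. At the customary 37°C, no gain is detectable, and I might wrongly call the ingredient useless. Since other labs' results are mixed, I'll verify this locally, using one washed, dilute culture to seed triplicates with and without biotin at 30°C and 37°C. If the supplemented wells double faster at 30°C, biotin goes into the recipe.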